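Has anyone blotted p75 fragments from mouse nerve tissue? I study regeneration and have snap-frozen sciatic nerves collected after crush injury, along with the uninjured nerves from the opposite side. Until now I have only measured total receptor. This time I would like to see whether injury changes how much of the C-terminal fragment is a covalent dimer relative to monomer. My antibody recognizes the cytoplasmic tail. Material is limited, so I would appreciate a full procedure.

The transmembrane disulfide joining two p75 C-terminal fragments can withstand a modest amount of β-mercaptoethanol. That is useful, because with none at all the fragment can smear badly and yield little monomer, probably because it is held in aggregates. An ordinary nonreducing blot could therefore make your nerves look richer in dimer than they are. **Prepare both injured and uninjured samples in SDS buffer with 1% β-mercaptoethanol (about 140 mM), in place of either 0% or the customary 5%.**

Homogenize the nerves cold with protease inhibitors and 10 mM iodoacetamide. Blocking thiols restricts disulfide formation after lysis, but does not guarantee a clean lane. Avoid replacing the mercaptoethanol with equimolar DTT, which can reduce purified dimers at only 20 mM.

Spend one extract on a pilot. The 1% recommendation comes from one laboratory, the mechanism is unconfirmed, and nerve may need adjustment. Load portions at 0%, 1% and 5%, skipping wells between them because reductant spreads sideways. At 1%, the smear should recede and the monomer should stand out while the dimer remains. Use less if you lose the dimer, or a touch more if the lane is still smeared.

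Then process all nerves at the chosen concentration. Hold the heating and the wait before loading constant, because each influences how far reduction proceeds. Your antibody should detect monomer at about 25–30 kDa and dimer at about 50 kDa.

Verify that complete reduction removes the upper band. Also check that it is absent from cells expressing only the transmembrane cysteine mutant, C257A in rat numbering. A weak dimer may simply mean scarce fragment. For a positive control, give wild-type p75-expressing cells 10 µM compound E for 16 hours, remembering that γ-secretase inhibition changes their biology.

Finally, divide dimer by monomer within each lane and compare paired nerves. Publish the reductant concentration, and do not read the ratios as true proportions in tissue. Noncovalent assemblies will be missed, since capturing them takes cross-linking, for example with BS3 on intact cells.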